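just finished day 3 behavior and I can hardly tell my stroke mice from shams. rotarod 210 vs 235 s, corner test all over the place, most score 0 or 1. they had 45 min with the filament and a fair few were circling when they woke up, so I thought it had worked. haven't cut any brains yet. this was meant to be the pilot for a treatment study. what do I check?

Check the infarcts first. My bet is small striatal strokes, since mice often circle on waking after 45 minutes yet look nearly normal on these tests by day three. Cut brains today for TTC (1 to 2 mm slices, 2%, 37°C, about 15 minutes) and match each to its scores.

If lesions are small but consistent, try 60 minutes. If they're hit and miss, suspect incomplete occlusion or cooling: match silicone-coated filaments to body weight, require a Doppler drop of at least 70% and hold 37°C. If they're substantial, the tests are the problem.

For the next pilot, use adhesive removal and grid walking, with pretraining, baselines and blinded scoring, as both catch subtler deficits. Hold the treatment study until one clearly separates strokes from shams.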